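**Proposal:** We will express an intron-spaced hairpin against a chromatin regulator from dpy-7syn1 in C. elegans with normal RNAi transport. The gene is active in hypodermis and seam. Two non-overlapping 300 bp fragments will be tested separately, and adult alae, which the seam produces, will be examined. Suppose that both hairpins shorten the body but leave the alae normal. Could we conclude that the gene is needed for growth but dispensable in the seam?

**Review:** Most readers would ask about off-target silencing, but agreement between two non-overlapping fragments would make that unlikely.

My concern is that the claim covers cells that don't make the inhibitor themselves. An organism may have a working distribution system without delivering an effective dose from every source to every neighbour. When delivery is merely assumed, an absence of treatment gets mistaken for an absence of function.

Here the hypodermis makes the hairpin, and the seam would have to import the silencing. Normal alae could simply come from seam cells with plenty of the regulator left. You could claim a role in growth, but might wrongly dismiss one in the seam.

A hairpin of this design, apparently with this same dpy-7 variant, can strongly silence hypodermal GFP while seam GFP looks unchanged. The cause is unknown, slight knockdown remains possible, and other groups do see spread from other tissues. Expect a local effect, then verify it.

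Retain dpy-7syn1, because the native promoter is weakly active in dividing seam cells and would blur the interpretation. Add a GFP hairpin control with reporters in both tissues, matching your array dose and stage. Fix each exposure on non-carrier siblings, and score signals as absent, reduced or unchanged. To address the seam itself, express your hairpins from the first srf-3 intron fused to minimal pes-10, and validate that driver in the same way.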